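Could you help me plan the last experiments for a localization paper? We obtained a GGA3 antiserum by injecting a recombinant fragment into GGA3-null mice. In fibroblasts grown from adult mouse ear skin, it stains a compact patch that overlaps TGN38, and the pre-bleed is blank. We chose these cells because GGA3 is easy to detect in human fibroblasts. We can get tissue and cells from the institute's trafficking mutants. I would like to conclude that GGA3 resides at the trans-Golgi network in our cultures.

An image like yours arises when all the antibodies in a serum bind whatever they recognize, and their signals add together. Your mice expressed GGA1 and GGA2, but tolerance can fail, and GGA3-null mice can make antibodies that bind GGA1. Mouse dermal fibroblasts, unlike human ones, have little or no detectable GGA3 and plenty of GGA1. Your patch may well be GGA1. Both proteins would overlap TGN38, and the pre-bleed predates any cross-reactive antibodies induced by immunization.

1. Start with abundance, which matters most. Run 25 µg of your ear fibroblast lysate beside mouse brain and probe for all three GGAs. Include about 2–8 ng of purified standards on each blot, adjusting until they bracket your signals. GGA3 supplies roughly T/(T + rP) of the staining, where T is its abundance, P is the paralog's and r is relative reactivity toward the paralog. With very little GGA3, even a small r lets the paralog dominate.

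2. Identify your serum's bands in brain. The GGA3 band must vanish in the GGA3 knockout. A band that remains there, weakens in a GGA1 heterozygote and vanishes in the GGA1 knockout is GGA1.

3. Stain wild-type, GGA3-null and GGA1-null fibroblasts with identical fixation, dilution and exposure, substituting verified knockdowns if needed. Blots cannot predict how strongly the serum cross-reacts in fixed cells. Whatever persists without GGA3 is something else, and its loss without GGA1 identifies it.

4. If the serum cross-reacts, adsorb it against purified GGA1 and repeat the validation. The untreated serum is still useful on blots where the bands separate.

5. If GGA3 is undetectable, move to cells that express it, such as human fibroblasts, and validate there. A blank lane does not prove complete absence.

Until these checks pass, write only that the antiserum labels the trans-Golgi network.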